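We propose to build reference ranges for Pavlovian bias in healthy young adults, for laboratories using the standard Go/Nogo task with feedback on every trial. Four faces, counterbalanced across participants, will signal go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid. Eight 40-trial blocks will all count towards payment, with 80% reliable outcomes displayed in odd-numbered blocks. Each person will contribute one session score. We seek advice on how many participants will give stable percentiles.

Most reviewers would ask whether some faces are simply more inviting than others, but counterbalancing takes care of that. My concern is that one score spans periods when people can see the results of their choices and periods when they cannot. Hiding results leaves cues with their learned value while actions appear to do nothing, which may reduce the sense of control or encourage caution. An average across both periods may describe neither.

Here, the even-numbered blocks should show more bias, by roughly 40% on limited evidence, because pressing drops mainly for loss cues. Your ranges would sit too high, and ordinary participants elsewhere would look weakly biased. Overall accuracy would give no warning, since it can improve slightly. Recruiting more people would only sharpen the wrong percentiles.

Settle the score before the sample size. Calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) separately for each block type, adjusting for block number because the blocks without feedback come later. Tabulate all four accuracies alongside it, so that users can see where any increase arises. Then base recruitment on the pilot variability of the feedback-block score, which rests on 160 trials per person, and offer only that score for comparison with the standard task.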